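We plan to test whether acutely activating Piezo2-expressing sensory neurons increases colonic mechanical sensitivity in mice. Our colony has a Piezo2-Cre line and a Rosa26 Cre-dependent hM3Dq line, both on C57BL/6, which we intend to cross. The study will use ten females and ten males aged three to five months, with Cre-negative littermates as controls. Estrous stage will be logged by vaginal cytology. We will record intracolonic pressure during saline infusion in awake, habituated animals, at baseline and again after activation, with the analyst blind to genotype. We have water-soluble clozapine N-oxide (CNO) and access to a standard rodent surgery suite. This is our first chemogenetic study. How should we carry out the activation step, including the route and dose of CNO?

The proposed cross puts hM3Dq in every cell that has ever expressed Piezo2-Cre, along with its descendants. The readout is colonic pressure in awake mice, so the animals need to breathe and move normally during activation.

Several familiar concerns are already manageable. CNO can convert to clozapine, but a low dose given to Cre-negative littermates controls for that. Estrous stage is logged, habituation limits stress, and the water-soluble compound avoids a troublesome solvent.

The usual intraperitoneal dose of 1 to 3 mg/kg presumes that the receptor is confined to a population that can safely be activated all at once. Piezo2 is expressed in proprioceptors, touch afferents, vagal airway afferents and baroreceptors, as well as enterochromaffin cells and other non-neuronal cells. Systemic CNO in this cross could therefore cause abnormal posture, cardiovascular reflexes and serious breathing suppression, possibly fatal. Even milder effects could alter abdominal pressure and mimic hypersensitivity. Cre-negative controls would reveal none of this as an artefact, because it depends on the receptor.

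Lowering the systemic dose would not select colonic neurons. Intracolonic CNO could be absorbed and would reach Piezo2-positive epithelial cells, while intrathecal CNO would still reach touch and proprioceptive pathways. Restricting the receptor is more dependable than trying to confine the drug, and the surgery suite makes that feasible.

I would skip the cross and inject a retrogradely transported AAV carrying Cre-dependent hM3Dq-mCherry under a neuronal promoter into the distal colon wall of Piezo2-Cre mice and Cre-negative littermates. After about four weeks, I would record baseline, give CNO at 1 mg/kg intraperitoneally in saline, and repeat the infusion about 30 minutes later. Before the main cohort, I would run a small pilot with two checks. Breathing and gait should be monitored after the first dose, with humane stopping criteria agreed beforehand, and histology should confirm useful labelling in lumbosacral ganglia with little in vagal ganglia or the colon's own cells. I am confident that systemic dosing of the cross is a poor test with a real welfare risk, and moderately confident that viral labelling will be efficient enough on the first attempt.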